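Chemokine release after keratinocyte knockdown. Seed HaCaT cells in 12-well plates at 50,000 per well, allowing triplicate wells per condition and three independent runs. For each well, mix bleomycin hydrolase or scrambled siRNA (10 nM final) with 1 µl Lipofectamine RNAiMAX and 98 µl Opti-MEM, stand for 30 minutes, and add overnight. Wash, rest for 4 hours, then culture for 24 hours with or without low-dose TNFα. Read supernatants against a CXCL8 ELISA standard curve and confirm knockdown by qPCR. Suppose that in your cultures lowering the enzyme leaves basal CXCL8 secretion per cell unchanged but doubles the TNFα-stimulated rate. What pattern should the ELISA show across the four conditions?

The ELISA responds to CXCL8 accumulated in the medium, so I am really reading secretion per cell multiplied by cell number and time, divided by volume. The wash removes what was released during overnight transfection, and anything carried over from the four-hour rest should be small beside 24 hours of stimulated output.

Could cell number hide the effect? Knockdown wells would need to average half as many cells to cancel a doubling. That seems unlikely over roughly two days with mild transfection conditions matched in the scrambled wells. Such a loss would also be visible under the microscope and would lower the basal reading.

I also wonder about the assay's ceiling, since stimulated HaCaT supernatants can exceed the top standard and compress a difference. Ordinary dilution onto the curve deals with that. If the enzyme had no influence, I would see two equally low basal readings and two equally raised TNFα readings, which is readily distinguishable from the supposed effect.

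I therefore expect unstimulated scrambled and unstimulated knockdown wells to be low and about equal, scrambled plus TNFα to be higher, and knockdown plus TNFα to be highest, at about twice the stimulated control. If TNFα gave a fivefold rise, for illustration, the four would read roughly 1, 1, 5 and 10.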